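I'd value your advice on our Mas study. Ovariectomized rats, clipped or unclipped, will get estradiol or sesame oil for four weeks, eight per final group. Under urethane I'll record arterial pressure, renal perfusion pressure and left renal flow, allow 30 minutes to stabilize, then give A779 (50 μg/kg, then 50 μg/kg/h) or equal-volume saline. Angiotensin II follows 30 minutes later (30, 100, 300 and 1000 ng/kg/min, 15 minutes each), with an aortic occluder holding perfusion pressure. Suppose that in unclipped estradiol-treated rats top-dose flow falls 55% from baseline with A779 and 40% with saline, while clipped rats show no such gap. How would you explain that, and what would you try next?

The obvious reading is that Mas normally buffers angiotensin II constriction in the kidneys of unclipped, estradiol-treated rats. Angiotensin-(1–7) acting at Mas promotes nitric oxide and prostaglandin release, so blocking it lets flow fall further. In clipped rats that buffer seems to be weakened, perhaps through reduced Mas, ACE2 or endothelial function, leaving A779 little to block.

What could undo that? I'd wonder whether A779 moves the starting point, since your responses are percentages. But for the same absolute fall to read as 55% instead of 40%, resting flow would have to be about 27% lower with A779. That would be a large effect for Mas blockade, which generally does little to resting pressure or renal flow. You also record both during the 30 minutes before angiotensin II, so a shift of that size would be obvious in traces you already collect. A drift of 5% would only turn 40% into about 42%. The occluder keeps rises in systemic pressure from reaching the kidney, and the saline group shares the volume, anaesthetic and elapsed time, so I wouldn't attribute the gap to baselines.

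Next I'd analyse the whole dose–response curves and test the clipping-by-A779 interaction directly, then use the oil groups to ask whether the buffering depends on estradiol. For mechanism, I'd measure renal Mas, ACE2 and angiotensin-(1–7), and infuse angiotensin-(1–7) during angiotensin II, with and without A779. If clipped kidneys still respond to the peptide, they are probably short of ligand. If they don't, the defect is more likely at the receptor or downstream, and comparing acetylcholine with a nitric oxide donor would show whether the endothelium is generally impaired.

So the first reading holds: Mas restrains angiotensin II-induced renal vasoconstriction in your unclipped, estradiol-treated rats, and clipping blunts that protection.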